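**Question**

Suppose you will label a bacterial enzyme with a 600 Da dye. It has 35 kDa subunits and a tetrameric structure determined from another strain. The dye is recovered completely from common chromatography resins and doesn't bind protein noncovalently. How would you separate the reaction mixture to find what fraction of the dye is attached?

**Model answer**

Losing dye on a resin is the obvious concern, but recovery is complete.

Sorting by size invites another, because distinct species can travel together and be counted as one. In DNA selections, folded intact strands can run with cut ones and pass for cleavage products. Likewise, one strain's extra cysteine can yield a hexamer that elutes like the expected tetramer.

Such overlap matters only if the overlapping species fall on opposite sides of the question. Here, dye on a hexamer, tetramer or monomer is all attached dye, and even the monomer is nearly sixty times heavier than the free label.

Use ordinary size exclusion. Collect the protein and small-molecule fractions, measure the dye in each, and divide the protein-associated amount by the total.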